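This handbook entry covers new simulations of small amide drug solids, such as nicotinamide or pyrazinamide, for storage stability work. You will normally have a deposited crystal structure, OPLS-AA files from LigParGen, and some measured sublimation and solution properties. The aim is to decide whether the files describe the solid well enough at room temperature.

1. Build a tabulated OPLS-AA control and compare charges on hydrogen-bonding atoms. LigParGen calculates its own, making it effectively a separate force field. Its stronger charges probably explain why its urea crystal turns dense and amorphous. Whether your drug does likewise must be tested.
2. Run each model for at least 10 ns at room temperature and pressure, using a supercell near 5 × 5 × 5 with independent axes. This is the decisive step, because a collapsing model can still minimize to good cell lengths.
3. Inspect the packing before any energy. Frozen disorder means an amorphous solid, mobile disorder means a melt, and lasting separation of equivalent axes with order means distortion. Modest excess density alone is tolerable.
4. Compare cohesive energy with sublimation enthalpy only for ordered runs, since amorphous solids can match it too.
5. Restart warmer and from a second polymorph to reveal trapping. Do not infer melting points, because periodic crystals superheat.
6. Before approval, check solution density, radial distributions and diffusion across concentrations in one water model. Excess density with slow diffusion points to overbinding.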